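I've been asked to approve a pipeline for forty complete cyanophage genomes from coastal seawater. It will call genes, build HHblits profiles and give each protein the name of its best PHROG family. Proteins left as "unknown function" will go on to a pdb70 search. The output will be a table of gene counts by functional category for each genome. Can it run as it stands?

What catches my eye is that anything already named is excused from further examination. When names are inherited from a catalogue, the match statistic tells me that I've found the right entry, and nothing about whether that entry was named correctly. A bad name then gets repeated wherever the entry turns up, looking more convincing each time.

Our catalogue is PHROG, and the excused proteins are all the labelled ones. A misnamed family could inflate one category and deplete another in every genome carrying it. I don't know that any cyanophage family is affected, but this pipeline couldn't tell me.

There is a reason to look. The September 2021 release calls phrog_800 a terminase small subunit, probably wrongly. Kuttervirus has its usual terminase pair far away, while this gene keeps company with nucleotide metabolism genes and its product matches deoxynucleoside kinase structures.

So I'll ask for changes first. Every profile goes to pdb70, and we consider hits with probability above 80% and E-value below 1e-3, inspecting coverage. We also flag repeats of normally single roles and read the neighbouring genes. Where structure and context agree on another function, we override the label however strong the family match, and log the original and its release. Where they leave a suspect label unresolved, we write "uncertain".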